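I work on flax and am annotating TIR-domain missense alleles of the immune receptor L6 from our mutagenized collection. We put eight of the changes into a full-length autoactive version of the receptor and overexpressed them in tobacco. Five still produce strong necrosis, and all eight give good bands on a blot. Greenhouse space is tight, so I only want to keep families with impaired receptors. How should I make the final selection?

Selecting on full-length necrosis alone is customary, but an overexpressed receptor can kill despite a signaling defect. Confirm that a wild-type L6 TIR fragment spanning your sites kills tobacco unaided. Then express each mutant fragment alone, beside that control and GFP, blotting before collapse and scoring after about three days. Keep every family whose variant accumulates normally yet consistently kills less in either format. Support for this rule is slim and comes from another receptor, so verify fragment-only defects in your flax plants.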